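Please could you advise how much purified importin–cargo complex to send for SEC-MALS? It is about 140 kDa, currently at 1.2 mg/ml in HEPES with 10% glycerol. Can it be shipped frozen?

I would send about 400 µl at your current 1.2 mg/ml, roughly 0.5 mg in total. A typical run on a Superdex 200 Increase 10/300 uses 100 µl, and 120 µg of a 140 kDa complex should give a good signal, so this covers repeats and handling losses. Shipping on dry ice is usually fine with 10% glycerol, provided the complex survives a trial freeze.

1. Confirm the facility's injection volume and minimum concentration, as some ask for 2 mg/ml or more.

2. Freeze and thaw one aliquot, spin it, and compare its SEC profile with unfrozen material. If it aggregates or dissociates, send the sample unfrozen on cold packs overnight.

3. Otherwise, snap-freeze three aliquots of about 130 µl in liquid nitrogen. Use well-sealed screw-cap tubes inside a sealed bag, since carbon dioxide can acidify the sample. Ship early in the week with enough dry ice for three days.

4. Agree on the running buffer, for example 20 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP, or whichever salt concentration you know keeps the complex intact. Glycerol in the sample is fine, although a mismatch gives a late refractive index peak. If the complex needs it throughout, ask them to equilibrate overnight and adjust dn/dc.

5. Ask them to thaw it quickly and spin for 10 minutes at about 15,000 g in the cold before injection, because traces of aggregate scatter strongly.

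6. Include the sequences with tags, expected subunit masses, extinction coefficients and a recent SEC trace.

Your sample is about 8.6 µM and will be diluted roughly tenfold on the column. That is fine for nanomolar binding, but a micromolar complex may partly dissociate and give a low mass. If yours is weak, also send an aliquot at 3 to 5 mg/ml, solubility permitting. Any spare importin alone makes a useful control, particularly if the cargo is small.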